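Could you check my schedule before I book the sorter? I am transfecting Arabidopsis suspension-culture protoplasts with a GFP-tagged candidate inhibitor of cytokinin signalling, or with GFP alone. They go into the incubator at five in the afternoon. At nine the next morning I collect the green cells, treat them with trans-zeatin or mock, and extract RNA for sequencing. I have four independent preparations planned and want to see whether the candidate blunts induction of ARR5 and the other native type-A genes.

Your schedule is fine. An overnight wait causes trouble with live ARR5 luciferase readings, where accumulated enzyme presumably masks induction. Those assays need a start at about six hours, plus ARR2 to boost the weak signal. You are measuring endogenous RNA, which responds about as well at sixteen hours as at six, so neither change is called for.

Keep the morning sort and handle all samples alike. Check that zeatin induces type-A genes in the GFP controls, then test the construct-by-hormone interaction in your usual count model, with preparation as a blocking factor.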